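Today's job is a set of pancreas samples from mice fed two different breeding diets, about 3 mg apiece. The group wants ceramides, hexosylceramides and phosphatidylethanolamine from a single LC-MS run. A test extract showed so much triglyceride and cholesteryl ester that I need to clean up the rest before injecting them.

The usual hexane wash against 95% methanol would remove the fat, but much of my ceramide would leave with it. Against water-free methanol, 5% water more than halves that signal, regardless of chain length. Using 2% sacrifices roughly a quarter, clears most fat and keeps my other targets. So I will spike in class standards, including labeled ceramide, before extracting, then shake each dried extract with 2 mL of hexane and 1 mL of methanol holding precisely 2% water, keeping the bottom phase. These estimates are thinly supported, so I will verify recovery by assaying both phases.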